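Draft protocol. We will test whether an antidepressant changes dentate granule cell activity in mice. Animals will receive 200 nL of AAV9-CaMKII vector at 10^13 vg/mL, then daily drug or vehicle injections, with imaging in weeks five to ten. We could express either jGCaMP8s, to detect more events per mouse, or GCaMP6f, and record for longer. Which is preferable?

Comments. Daily injection stress is the obvious concern, but the vehicle group controls for it. Less obvious is that the reference animals also receive a measuring reagent that can act on their cells. A reagent that drives the measured process leaves no true resting value. Bafilomycin, added to gauge cellular recycling, itself raises a recycling start signal, probably through oxidants, and can make the response to starvation look smaller.

Here jGCaMP8s could make the vehicle group hyperactive, so an apparent antidepressant action might really be an effect on epilepsy. Strong viral expression of this indicator or GCaMP6s in granule cells can cause generalized seizures, typically six to eight weeks after injection. They are very rare with GCaMP6f, which outweighs its missed events.

1. Choose GCaMP6f and the longer recordings.
2. Pilot dilutions for ten weeks with the implant, and adopt the lowest usable dose.
3. Record EEG, EMG and video for 24–48 hours weekly in pilot mice and GFP controls.
4. Report any animals with seizures and analyse them separately.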